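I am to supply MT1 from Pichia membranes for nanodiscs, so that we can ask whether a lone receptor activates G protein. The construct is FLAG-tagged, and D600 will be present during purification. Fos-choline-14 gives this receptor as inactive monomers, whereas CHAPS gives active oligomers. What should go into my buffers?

I need separation and survival together, and each comes from a different detergent. My instinct is to use mostly the kinder one. Yet kindness to a membrane protein can mean failing to free it fully from lipid and neighbours, which is probably why a mixture rich in such a detergent leaves clusters.

Here, plentiful CHAPS would send oligomers into reconstitution, and I might credit one receptor with the signalling of several.

So CHAPS will be only an additive. For MT1, 0.1% preserves binding despite being far below its critical micelle concentration, since Fos-choline-14 makes the micelles. I will extract in 0.25% Fos-choline-14 with 0.1% CHAPS, and use 0.1% of each on both columns, including cholesteryl hemisuccinate throughout. I will collect the monomer fractions for the discs, and never let Fos-choline-14 fall below CHAPS by weight during purification.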